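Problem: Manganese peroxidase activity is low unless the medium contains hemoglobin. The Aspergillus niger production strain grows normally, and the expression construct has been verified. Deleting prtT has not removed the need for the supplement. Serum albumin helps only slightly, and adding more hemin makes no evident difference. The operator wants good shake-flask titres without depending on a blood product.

Likely cause: The culture may need a suitable added protein, even with prtT gone. Albumin is a weak substitute for hemoglobin, so its poor showing does not establish a heme shortage. The host's own heme may suffice.

Remedy: Add soy protein to 5 g/L or skim milk to 7.5 g/L from a 50 g/L stock autoclaved for 15 minutes. Either can rival hemoglobin. Raising the albumin dose can make matters worse.

Confirmation: Run both beside unsupplemented medium, hemin alone and filter-sterilized hemoglobin, keeping 5 g/L casamino acids throughout. Measure activity every day for four days and subtract blanks. At equal times and protein doses, divide the increase from soy or milk by the increase from hemoglobin, each measured over unsupplemented medium. A ratio close to or above one shows that added heme is dispensable.

Cautions: Reports conflict, and hemin can fail through poor solubility, uptake or stock preparation. Retest a fresh solution in your own medium, alone and with protein, and work on heme supply only if it helps. Soy and milk are undefined and make purification harder.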